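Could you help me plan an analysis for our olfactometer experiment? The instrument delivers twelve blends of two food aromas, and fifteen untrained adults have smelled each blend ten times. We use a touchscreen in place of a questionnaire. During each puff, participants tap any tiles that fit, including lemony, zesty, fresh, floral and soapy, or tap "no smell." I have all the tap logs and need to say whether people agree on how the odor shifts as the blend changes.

A quick tile-by-tile correlation could report disagreement among people who notice exactly the same shifts. One person's move from "lemony" to "floral" may be another's move from "zesty" to "soapy." Correcting for each tile's baseline cannot align them. I would compare how widely each person separates the blends.

1. Remove "no smell" puffs and calculate each participant's tap proportions by blend and tile.
2. Reduce each table separately to principal components covering 95% of its variance, centering without standardizing.
3. Compute the Euclidean distance for all 66 pairs of different blends. This step removes the dependence on which tiles someone favors.
4. Correlate these distances between every two participants. Report mean Pearson's r, with an interval from jackknifing participants.
5. Compare it with agreement after shuffling blend labels, and repeat within any clear clusters, since a single citrus-to-floral divide could dominate.

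A high value means that people find the same blends relatively alike, although their experiences may still differ. Evidence for the method is limited, so have some participants rate pairwise differences directly and compare those ratings with their distances.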